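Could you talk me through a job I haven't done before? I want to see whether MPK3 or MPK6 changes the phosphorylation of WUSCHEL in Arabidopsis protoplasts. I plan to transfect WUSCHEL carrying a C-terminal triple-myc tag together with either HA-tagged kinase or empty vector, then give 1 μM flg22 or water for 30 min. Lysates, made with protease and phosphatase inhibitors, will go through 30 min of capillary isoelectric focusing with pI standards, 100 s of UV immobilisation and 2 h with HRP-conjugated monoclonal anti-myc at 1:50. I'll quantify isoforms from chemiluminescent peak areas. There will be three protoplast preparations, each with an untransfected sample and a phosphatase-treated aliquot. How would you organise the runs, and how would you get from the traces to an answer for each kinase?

I count six conditions per preparation: empty vector, MPK3 and MPK6, each with water or flg22. I would equalise total DNA, stagger treatments so each lasts 30 minutes, and run each preparation's full set together, varying capillary positions.

What might fail to cancel? Co-transfection can change WUSCHEL abundance. Peak fractions remove that difference provided detection is linear, so I would first run a dilution series. The acidic myc tag shifts the pI, but it is identical throughout and has no Ser/Thr-Pro motif, making it an unlikely source of a kinase effect.

The phosphatase aliquot also differs in buffer and incubation, and lysis inhibitors could block the enzyme. I would exchange them out and include a matched mock incubation. Endogenous MAP kinases respond to flg22 too, but the treated empty-vector sample measures that background.

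I would align traces to the pI standards, exclude peaks seen in untransfected cells, and identify phosphoforms as acidic peaks that collapse with phosphatase. Using fixed integration windows, I would divide their area by total WUSCHEL area, also tracking individual peaks in case already phosphorylated forms shift further.

For each kinase, I would subtract the matching empty-vector fraction within each preparation, separately for water and flg22. The difference between those two effects measures stimulus dependence. A consistent, phosphatase-sensitive increase means that kinase promotes WUSCHEL phosphorylation in cells, though not necessarily directly. Before ranking the kinases or accepting a negative, I would confirm expression and activation with anti-HA and phospho-MAPK blots.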